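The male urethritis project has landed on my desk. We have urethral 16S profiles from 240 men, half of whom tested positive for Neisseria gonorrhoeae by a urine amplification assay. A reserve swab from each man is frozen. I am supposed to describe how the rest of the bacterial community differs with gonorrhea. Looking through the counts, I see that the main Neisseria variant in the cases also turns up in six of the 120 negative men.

Normally I would trust the urine result and dismiss those reads as cross-talk, since the diagnostic has the better detection limit. The flaw is that the two assays received different specimens. Organisms on a swab need not have reached the urine aliquot, and with gonorrhea this common, even occasional misses could put several infected men in my reference group.

How many should I expect? The fraction is p(1−Se)/[p(1−Se)+(1−p)Sp], with p for prevalence, Se for clinical sensitivity and Sp for specificity. Using 0.5 for p and almost 1 for Sp, I get 2% at 98% sensitivity, 5% at 95% and 9% at 90%. My six men make up 5%, so misses could explain them all.

Before settling the groups, I'll check that the database handles Neisseria properly and search every library for the relevant variants. I'll also look at blanks and plate positions. Comparable counts in blanks, or a pattern following strongly positive wells, would point back toward contamination.

The real test is a fresh extraction of the reserve swabs, followed by replicate qPCR specific for N. gonorrhoeae. Specificity matters because short 16S regions may not separate it from its relatives. I'll include blanks and men negative by both methods. If those men amplify about as often, I can't claim confirmation.

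Confirmed men will become cases, and I'll rerun the comparison under the original labels to show the effect. Urine-positive men stay cases even without reads, since sequencing is less sensitive overall. I'll also measure qPCR burden across infected men and check that read abundance tends to rise with it.

I shouldn't promise that most of the six will confirm. That expectation comes from limited evidence on chlamydia in women and may not transfer. The reserve swabs will tell me whether gonococcal DNA is there, though they cannot establish viability.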